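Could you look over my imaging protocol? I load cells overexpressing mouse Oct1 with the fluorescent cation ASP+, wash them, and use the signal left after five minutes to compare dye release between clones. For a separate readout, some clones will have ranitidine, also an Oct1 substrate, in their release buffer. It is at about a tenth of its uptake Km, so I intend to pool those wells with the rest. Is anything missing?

Measure release with and without ranitidine in the same clone before pooling. A second substrate can slow efflux even far below its uptake Km, possibly by accumulating and blocking export from inside. Retention can roughly double within two minutes, which would make a normal clone look slow. Unchanged dye uptake would not exclude this.

Load wells equally, read at zero, 30 seconds, and 2, 5 and 10 minutes, and divide treated by buffer signal. Include empty-vector cells. The evidence is narrow, so your pair on mouse Oct1 could instead show faster release or no change.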